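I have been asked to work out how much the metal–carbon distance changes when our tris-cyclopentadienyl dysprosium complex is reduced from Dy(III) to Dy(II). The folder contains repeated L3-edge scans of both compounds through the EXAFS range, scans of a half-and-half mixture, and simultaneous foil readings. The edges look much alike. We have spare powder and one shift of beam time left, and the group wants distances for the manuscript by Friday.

A fitted distance belongs to whatever was in the beam, so I first need to know which scans are really Dy(II). Similar edges tell me little. This ion is 4f⁹5d¹, and a diffuse 5d electron lowers the white line by just 0.2–1 eV. I could fit oxidized material without noticing. What should clearly change on reduction is the precursor's faint rising-edge shoulder, which disappears.

First I'll check that all three samples had the same settings, with vacuum, an unfocused beam and no more than 100 K. A warm sample in a focused beam might have lasted only seconds, in which case I'll remeasure.

Next I'll align to the foil, normalize and calculate d²μ/dE² on a shared grid. I'll smooth just enough for the precursor's shoulder to repeat between scans, then hold that setting for everything. I am looking for its extra minimum 2–3 eV below the white-line maximum, distinct from the deep minimum of the peak itself.

The mixture should show a weaker version. If I can't see that, absence in my sample means nothing. If both references show it at comparable noise and the sample doesn't, I can say predominantly divalent. A shallow remnant means Dy(III) is present. I'll compare early and late scans before merging and drop those with ingrowth.

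Then I'll check that the sample's peak, where dμ/dE = 0, sits slightly below the precursor's. During the remaining shift I'll expose the sample to air and rescan. The peak should move to the trivalent position. I'll look for the shoulder as well, though decomposition products may lack it.

Only passing scans go into the distance fit. I won't claim a percentage purity, because the check has no established detection limit and I would need a mixture series.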